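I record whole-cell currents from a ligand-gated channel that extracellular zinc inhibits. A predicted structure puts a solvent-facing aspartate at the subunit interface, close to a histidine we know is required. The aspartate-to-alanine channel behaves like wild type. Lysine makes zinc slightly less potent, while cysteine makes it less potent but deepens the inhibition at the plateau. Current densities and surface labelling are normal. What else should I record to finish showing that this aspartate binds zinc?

Spend your next recordings on other candidate residues. Your most telling result is that the channel loses the carboxylate without losing any zinc sensitivity. Some sites survive the loss of a ligand, but a misplaced loop is now a serious possibility.

More lysine and cysteine recordings would not settle this. A positive charge can act from outside the site, and a new thiol can supply its own contact and change what bound zinc does. Currents also reflect gating, so an IC50 is not a binding constant.

Look for accessible histidines, aspartates and glutamates near the required histidine in both open and closed models. Replace each with alanine and confirm surface expression and usable currents. At a matched level of activation, apply submicromolar to millimolar zinc, including wild type and the histidine mutant as your background control. Compare one-component and two-component fits, reporting both high-affinity potency and depth.

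Describe the aspartate as dispensable for inhibition, with an uncertain contact. Labs have had mixed results here, so check by seeking a zinc-bound structure and comparing the candidates' distances.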